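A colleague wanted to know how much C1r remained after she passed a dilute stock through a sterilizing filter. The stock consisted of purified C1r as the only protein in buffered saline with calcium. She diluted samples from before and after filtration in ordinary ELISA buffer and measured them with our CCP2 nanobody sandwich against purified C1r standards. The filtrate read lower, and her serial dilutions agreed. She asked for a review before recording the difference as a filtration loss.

A hasty review would wrongly blame the lower reading on hidden epitopes and send her back to repeat the plate with EDTA. That concern belongs to samples such as serum, where calcium holds C1r together with C1s and C1q. The assembled C1 probably shields the CCP2 region, so even tight binders can miss it after substantial dilution. For those samples, 5 mM EDTA in the diluent is the appropriate step.

Her stock, however, contains no protein except C1r. Calcium cannot assemble C1 without the other components, and filtration supplies neither of them. Her samples and standards present the same form of the protein, so the ordinary buffer was suitable.

She should finish the calculation as planned. She can take readings within the standard curve, correct them for dilution, and multiply each concentration by the corresponding sample volume. Dividing the mass after filtration by the mass before it gives the fraction recovered. Provided the difference exceeds the scatter between replicates, she can record the remainder as lost during filtration.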